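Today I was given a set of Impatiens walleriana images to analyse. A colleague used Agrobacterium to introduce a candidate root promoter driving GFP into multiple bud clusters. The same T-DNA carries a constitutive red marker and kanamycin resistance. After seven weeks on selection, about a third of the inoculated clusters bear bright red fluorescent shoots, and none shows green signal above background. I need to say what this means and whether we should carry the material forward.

My first reading is that the promoter is inactive or very weak in shoots. Could the missing GFP instead mean that the DNA never arrived? That happens in these clusters when co-culture ends after two or three days, and the remedy is six or seven days on scarcely moistened filter paper. In that case, though, the red marker would be missing too. It sits on the same T-DNA and is expressed in a good share of the clusters, so delivery worked. I have no reason to repeat the inoculation or alter its timing.

I will report that GFP is undetectable in marker-positive shoots and carry on normally. We will elongate the red shoots under selection, root them with kanamycin reduced to 35 mg/L, and image their roots beside untransformed ones. Green roots would support the expected specificity, while dark roots would send me back to examine the GFP cassette. Before calling anything a line, I want uniform red fluorescence and molecular evidence of integration, with only one event counted from each cluster.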